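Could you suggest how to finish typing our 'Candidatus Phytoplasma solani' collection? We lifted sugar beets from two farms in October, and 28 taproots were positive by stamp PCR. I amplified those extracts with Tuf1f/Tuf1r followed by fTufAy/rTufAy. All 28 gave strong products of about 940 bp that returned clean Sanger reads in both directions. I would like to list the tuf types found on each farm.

Go ahead with ordinary sequence comparison. In beet taproots, these primers can miss nearly half of stamp-positive samples, and weak or blank reactions then need fusAF1/tufBR1 followed by fusAF2/tufBR1. Every one of your positives yielded a sequence, however, so there is nothing to rescue. Likewise, a TaiI digest is needed to reveal tuf-d when typing relies on HpaII, but your reads already contain that distinction. Assemble each pair, align the consensus with tuf-a, tuf-b1, tuf-b2 and tuf-d references over the same region, and tally the matches by farm.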